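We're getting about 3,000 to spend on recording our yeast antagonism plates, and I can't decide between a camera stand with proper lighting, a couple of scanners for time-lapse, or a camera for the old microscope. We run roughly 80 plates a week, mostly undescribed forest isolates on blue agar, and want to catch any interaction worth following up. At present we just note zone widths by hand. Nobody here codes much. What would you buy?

I'd buy the camera stand and lighting. It will handle 80 plates in about an hour, needs no coding, and records colour, texture and colony shape as well as zones. Two scanners would follow only about a dozen plates at once, and a microscope camera helps mainly after you have found something.

I would divide the money roughly like this.

1. Spend 1,200 on a used mirrorless camera, macro lens and mains adapter, with capture controlled from a computer.

2. Allow 700 for a rigid copy stand, two diffused side lights, a light pad and a dark enclosure. Transmitted light shows clearing, while side light shows surface changes.

3. Put 300 towards a plate holder, colour card and backup storage.

4. Keep the rest until you know what deserves following up, when one scanner or a microscope adapter may be worthwhile.

Photograph with lids off at about f/8 and ISO 100, with fixed exposure and white balance, saving RAW files and including a scale and label. Image every plate on days two, four and seven, since repeated pictures catch most transient effects, and measure in Fiji. Add a look at about two weeks (the best timing is uncertain), because a lawn can respond to a killer with a late white or raised ring of elongated cells and no clearing or blue staining. Your old microscope will do for comparing those cells with distant lawn.

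Scanners would win if your main question became exactly when interactions start. Whatever you buy, include each isolate growing alone, because with undescribed yeasts you need to know what normal looks like.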